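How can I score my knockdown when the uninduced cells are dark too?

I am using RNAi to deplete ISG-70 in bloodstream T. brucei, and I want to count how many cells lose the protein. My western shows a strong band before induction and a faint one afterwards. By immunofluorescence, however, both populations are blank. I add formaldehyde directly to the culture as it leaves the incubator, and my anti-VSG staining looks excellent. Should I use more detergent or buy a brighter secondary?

Best answer: Change your fixation temperature first. ISG-70 can become undetectable after fixation at 37°C, probably because the VSG coat gets cross-linked over it. Triton will not open that layer, and a brighter secondary cannot detect a primary that never bound. VSG itself stays accessible, which explains your excellent control.

Cool both cultures before fixing. Flood each with five volumes of ice-cold PBS, pH 7.5, supplemented with 10 mM glucose and 40 mM sucrose. Spin at 4°C, wash away the serum and resuspend, keeping everything cold. Then add an equal volume of ice-cold 6% paraformaldehyde and wait 10 minutes at 0°C. Wash twice, settle on poly-lysine, block for an hour in 5% BSA plus 0.1 M methylamine, and stain.

The evidence is qualitative, so check your own antibody by imaging warm-fixed and cold-fixed uninduced cells at the same settings. Only count dark cells as depleted once the uninduced population stains clearly. This reasoning does not carry over to procyclics, which have no VSG.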